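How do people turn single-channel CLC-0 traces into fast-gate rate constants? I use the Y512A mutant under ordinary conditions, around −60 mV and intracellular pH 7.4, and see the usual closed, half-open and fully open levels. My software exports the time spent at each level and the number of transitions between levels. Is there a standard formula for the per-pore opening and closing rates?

**Best answer:** There is, but clean the event list before using it. Y512A keeps inactivating often under those conditions, and your software lumps that time together with fast-gate closures. Your opening rate will come out low, by about a fifth if inactivation takes a tenth of the time and the true open probability is 0.6. You cannot reliably spot these events by eye, since some are shorter than 200 ms.

Plot the number of zero-current events outlasting each duration, using a logarithmic count axis. The initial straight section gives the fast time constant τ₀. Drop every zero-current event longer than about 5τ₀, usually around 50 ms, together with the transitions into and out of it. Then recompute the times T and transition counts N.

The opening rate is α = (N₀₁ + N₁₂)/(2T₀ + T₁), and the closing rate is β = (N₂₁ + N₁₀)/(2T₂ + T₁), where subscripts count open pores.

Compare α with N₁₂/T₁, which ignores zero-current time and will be higher if slow closures remain. Refit τ₀ whenever voltage, chloride, pH or temperature changes. If you can switch constructs, C212S inactivates far less.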